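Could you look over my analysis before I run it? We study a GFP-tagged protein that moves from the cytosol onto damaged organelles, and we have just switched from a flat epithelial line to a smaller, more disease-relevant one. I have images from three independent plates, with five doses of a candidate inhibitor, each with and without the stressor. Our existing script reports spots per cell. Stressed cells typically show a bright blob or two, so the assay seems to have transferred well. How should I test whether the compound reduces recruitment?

Those one or two blobs are a reason to change the readout. A blob can lose much of its protein and still count as one object, so your script could separate stressed from resting cells and yet miss partial inhibition. Measure how large and bright the blobs are, using the images you have.

1. Look through both sets of controls to confirm that responders make a few large puncta. Overlay the masks, and raise the upper size limit if it discards big clusters.
2. Sum the punctum areas in each cell to get total area.
3. Divide mean punctum fluorescence by mean fluorescence in the rest of that cell's cytoplasm. This ratio helps correct for GFP expression. Cells without puncta have zero area and no defined ratio, so also report how common they are.
4. If the morphology holds, commit to area and the ratio as your main readouts before looking at compound p-values.
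5. Summarize by well and calculate control separation for each measure as (median₁ − median₂)/√(MAD₁² + MAD₂²). The groups are stressed and unstressed controls, and MAD is 1.4826 times the median absolute deviation across wells. If possible, confirm that a weaker stress gives intermediate values.
6. Run a short time course, since the new cells may recruit more slowly and the compound may delay recruitment.
7. Report area, ratio and counts at every dose, with and without stress, across all three plates.
8. Check cell numbers for toxicity and inspect an organelle marker, because altered organelle clustering can change area too.

Smaller, dimmer puncta support reduced recruitment at that time point even if their number holds steady. Flat counts alone would leave your question unanswered. The evidence for this approach is narrow and comes from overexpressed parkin, so the weaker stress is a useful test of it for your protein.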